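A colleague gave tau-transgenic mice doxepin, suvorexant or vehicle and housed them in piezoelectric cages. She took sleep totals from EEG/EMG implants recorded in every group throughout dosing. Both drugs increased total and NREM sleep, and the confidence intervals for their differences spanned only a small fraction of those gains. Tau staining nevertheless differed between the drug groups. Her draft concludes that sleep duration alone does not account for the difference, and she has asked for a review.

Her conclusion is sound. A match between sleep drugs becomes doubtful when sleep is inferred from stillness and breathing, because sedated wakefulness can inflate one drug's total more than the other's. Her totals came from EEG/EMG under each treatment, which distinguishes quiet waking from sleep, so that concern does not arise. The intervals are also tight enough to support equal duration. She needs no further validation or correction and should submit the comparison as planned. The word "alone" should stay, since equally long sleep can still differ in depth.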